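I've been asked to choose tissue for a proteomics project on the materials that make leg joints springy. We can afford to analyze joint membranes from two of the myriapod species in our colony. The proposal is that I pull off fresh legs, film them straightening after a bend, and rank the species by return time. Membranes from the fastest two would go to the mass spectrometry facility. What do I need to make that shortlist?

The whole project assumes that the membrane is the spring, and my ranking wouldn't show that. A detached leg may keep enough hemolymph to straighten under pressure. A Spirostreptus millipede could rank alongside Lithobius forficatus, even though its isolated joints don't extend and the centipede's do. I could spend the budget on membranes that spring nothing back.

So I need to rank open joints, for every candidate species. I'll keep fresh material in 1× PBS, cut halfway along the segment on either side of the joint, and leave the ends unsealed. Then I'll film a few matched bends. With no way for pressure to build, a fast return means elasticity.

I also need to know that I'm collecting the right tissue. In each joint that passes, I'll slit the membrane from below until only the dorsal hinge is left, then bend it again. In Lithobius, that nearly abolishes extension.

I'll shortlist only species whose open joints snap back and lose that ability when the membrane is cut, and send membranes from the fastest two.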